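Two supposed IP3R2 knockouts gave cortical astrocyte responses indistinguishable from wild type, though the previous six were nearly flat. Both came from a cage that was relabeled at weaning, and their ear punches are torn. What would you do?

I would regenotype both from fresh tissue. With a relabeled cage and unreadable punches, they are most likely wild types or heterozygotes, which can also respond normally.

1. Collect tissue that unquestionably came from each recorded mouse, ideally leftover slices or brain. The weaning biopsies could carry the same mix-up.
2. Run PCR for both alleles alongside known wild type, heterozygous, knockout and water controls. Include the previous six if possible, so you aren't checking only surprising results.
3. Genotype and re-mark the cagemates and any cages weaned alongside them before further use or breeding. A swap could have put knockouts among your controls.
4. If the two were misidentified, reassign them by verified genotype and document it. If no tissue remains, exclude every unverifiable animal from that cage regardless of response, and report the results with and without them.

If they really are knockouts, check those days' agonist, concentration and analysis regions. Processes retain some calcium activity without IP3R2, but normal somatic responses to a Gq agonist would be surprising. I would then stain remaining tissue for IP3R2 beside known controls, and repeat the recording in confirmed littermates with TTX to reduce indirect neuronal effects.

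From now on, freeze a tail piece at every dissection, labeled with the recording ID.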